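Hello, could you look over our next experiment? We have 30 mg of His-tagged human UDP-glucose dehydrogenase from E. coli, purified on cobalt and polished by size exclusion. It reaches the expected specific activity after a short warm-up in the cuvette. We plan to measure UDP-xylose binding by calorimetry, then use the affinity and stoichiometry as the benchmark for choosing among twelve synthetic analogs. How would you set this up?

Strip the protein before titrating it. That warm-up suggests bound UDP-4-keto-xylose, an E. coli metabolite that survives size exclusion and can occupy most of your sites. You would be measuring displacement, with misleading affinities, heats and stoichiometries. Normal specific activity does not exclude it.

1. Rebind the protein to cobalt and run your usual washes.
2. Wash with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, without glycerol, until the 260 nm peak has passed. Start with 20 column volumes on hand.
3. Elute with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze thoroughly into your calorimetry buffer.
4. Scan an aliquot at about 7 mg/mL, boil for one minute, cool, spin and scan the supernatant. At 1 cm, molar nucleotide is supernatant A262/9,820, and molar subunits are the decrease in A280 divided by 50,600. Wash further unless their ratio approaches zero.
5. Confirm that the warm-up has vanished and returns after five minutes with 1 µM UDP-xylose.

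Then titrate UDP-xylose and all twelve analogs against that verified batch, dissolving each in the final dialysate.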